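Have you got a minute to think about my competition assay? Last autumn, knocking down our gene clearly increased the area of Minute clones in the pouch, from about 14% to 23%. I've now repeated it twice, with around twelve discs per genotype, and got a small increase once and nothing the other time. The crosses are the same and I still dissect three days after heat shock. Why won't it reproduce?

My best bet is that the effect is smaller than it first looked, and twelve discs can't reliably detect it. Clone coverage is noisy, and a striking first result often overestimates. Plot all three experiments disc by disc and see which group moved.

- If both groups scatter widely and overlap, it's probably sampling. With a standard deviation of eight points, detecting a five-point increase takes about 40 discs per genotype.
- If you didn't sex the larvae, look for high and low clusters within each genotype. Minute clones tend to cover much less of the pouch in males, so extra females among last autumn's knockdowns could have mimicked rescue, or extra males could be hiding it now.
- If the controls have shifted from 14%, suspect induction or weaker competition. Check the bath with a thermometer, shock all vials together, and match larval age, sex, density and food. Counting clones at 24 hours shows whether they start equal.
- If the controls held and only the knockdown fell, suspect the RNAi. Check the incubator, since Gal4 is weaker when cool, then verify the stock by PCR and test knockdown, or get a fresh copy.

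Next time I'd run three independent crosses of about 15 discs per genotype, all of one sex, scored blind and analysed with experiment as a block. Include a known suppressor of Minute competition, such as Xrp1 RNAi, and measure border Dcp-1, which depends less on induction or sex.

If Xrp1 rescues and your verified knockdown doesn't, try a second hairpin or a mutant. If that also fails, the autumn result was probably chance, an uneven sex ratio or unequal induction.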